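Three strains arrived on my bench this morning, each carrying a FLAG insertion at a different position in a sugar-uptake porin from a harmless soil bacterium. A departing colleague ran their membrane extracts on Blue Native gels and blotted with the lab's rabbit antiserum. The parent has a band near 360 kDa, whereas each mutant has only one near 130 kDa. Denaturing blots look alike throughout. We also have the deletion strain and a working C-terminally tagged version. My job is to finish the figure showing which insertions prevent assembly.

All I know so far is that the antiserum detects no large complex. Even a polyclonal can miss one while showing a smaller species clearly. The insertion might destroy dominant epitopes, adjacent subunits might cover the rest, or the complex might be scarce. Matching denaturing blots rule out none of this, so I chiefly need a second probe and an independent test of function.

1. I'll check delivery by fractionation and protease accessibility, with a periplasmic protein as the protected integrity control. I'll also check detergent solubility, because insoluble porin never enters the gel.

2. From one extract per strain, I'll make twin native blots for antiserum and anti-FLAG. Both will carry the parent, the deletion and the C-terminally tagged control.

3. I'll titrate each antibody on native material and compare exposures, since our denaturing dilution may be far too weak.

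4. Whatever those show, I'll measure activity, because anti-FLAG can miss the complex too. For each variant I want at least 100 insertion events across at least three planar bilayers, looking for the parent's conductance class. Crude fractions need the deletion as a control. Conductance speaks to assembly only if it depends on oligomer size. I'll also measure sugar uptake in cells, ideally at native expression.

5. If the results disagree, I'll add a second SDS dimension before probing, or send gel slices for mass spectrometry. These are reasonable but unproven for this purpose, so I'll try them on the parent first.

A specific 360 kDa band with either antibody will mean that some complex forms, although intensity won't give the fraction and a partial defect remains possible. Function without that band will suggest a masked, scarce or detergent-sensitive complex, or an active smaller species. I'll label a mutant impaired in assembly or stability only when both probes find just smaller forms and function shifts accordingly. Even then, the effect could be indirect.

How often these blots mislead, and why, is not established, so each mutant gets its own verdict.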